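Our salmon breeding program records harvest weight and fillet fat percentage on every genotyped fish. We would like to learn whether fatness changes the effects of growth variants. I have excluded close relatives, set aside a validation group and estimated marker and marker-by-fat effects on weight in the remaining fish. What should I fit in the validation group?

Fillet fat is heritable too, and body size could just as well modify its genetics. In that case, your interaction score times measured fat would contain weight itself, creating a bias that survives robust standard errors.

Scan fat additively in the training fish, and make sure the resulting score, S_fat, predicts fat in validation. Standardize it along with your additive and interaction scores, then test the product in weight ~ S_add + measured fat + S_int + S_int×S_fat + covariates. Rerun everything with fat as the outcome, correcting for two tests. A lone significant direction is supported only if the opposite test had reasonable power.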